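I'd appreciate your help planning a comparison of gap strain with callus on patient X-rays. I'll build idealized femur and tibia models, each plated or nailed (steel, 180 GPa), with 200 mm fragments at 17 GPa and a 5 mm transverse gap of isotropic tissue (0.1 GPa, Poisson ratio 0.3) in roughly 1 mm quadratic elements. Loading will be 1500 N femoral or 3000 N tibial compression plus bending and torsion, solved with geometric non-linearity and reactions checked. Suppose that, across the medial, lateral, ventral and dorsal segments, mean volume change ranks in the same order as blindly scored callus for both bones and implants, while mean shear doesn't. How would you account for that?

The first question is whether the ranking could come from the way the gap is represented. Element shape and size affect local strain peaks, especially at the cortical edges, but about five quadratic elements span the gap, and a Poisson ratio of 0.3 poses no real locking problem. Segment means are governed mainly by the relative movement of fragments 170 times stiffer than the tissue. Remeshing would probably shift those means by roughly a few percent, enough to swap only near ties. Tissue directionality could alter magnitudes, but is unlikely to change which side closes most, let alone create agreement with callus in four configurations.

A second concern is that callus might vary around the bone for other reasons, such as soft tissue cover or periosteal damage beneath a plate. This could contribute to an individual pattern, but it would have to track the calculated order in both bones and with both implants to explain the whole result. It limits claims of causation more than it undermines the association.

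The likeliest account is therefore mechanical. Volume change in a thin gap mainly follows axial closing or opening. Compression and bending make this strongly dependent on position: a plate shields the adjacent cortex while the far side closes, and a nail gives a different pattern determined by its position and the bending direction. Shear also includes contributions from torsion and transverse sliding, which change volume very little and are distributed differently, with torsion around a central nail being nearly uniform around the ring. Shear magnitude also loses the distinction between compression and tension. It can thus be large without ranking the segments as volume change does.

The result is best read as a real consequence of loading and fixation, consistent with callus responding to local volume change, plausibly through fluid pressure and flow. Volumetric strain is the better predictor of callus location in these models, although shear may still influence the amount or quality of healing.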